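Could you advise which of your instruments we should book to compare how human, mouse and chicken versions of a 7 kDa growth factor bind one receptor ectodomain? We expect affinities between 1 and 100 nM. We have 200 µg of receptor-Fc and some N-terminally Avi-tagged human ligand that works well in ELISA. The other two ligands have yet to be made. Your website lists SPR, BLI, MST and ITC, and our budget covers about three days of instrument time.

Book SPR, with the receptor-Fc captured and the ligands in solution. It covers 1 to 100 nM, detects a 7 kDa analyte comfortably, gives on and off rates, and should use under 50 µg of receptor.

Before booking, make all three ligands the same way, ideally with native ends after tag cleavage. An Avi tag adds about 2 kDa and could shift affinity while still working in ELISA, which you might mistake for a species difference. Even a tag that spares the human ligand could impair the mouse or chicken one, so check any that you leave tagged against its untagged form. About 50 to 100 µg of each is ample. Check them by gel filtration and intact mass, and measure concentrations carefully, since errors carry straight into the KD.

I would use the three days as follows.

1. On day one, capture about 500 to 800 RU of receptor at 2 to 5 µg/mL on a Protein A or anti-Fc chip, aiming for a maximum ligand response of 20 to 50 RU. Use HEPES-buffered saline with 0.05% Tween 20 at 25 °C, and leave the reference cell without receptor. Protein A regenerates with 10 mM glycine at pH 1.5.
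2. On day two, run single-cycle kinetics with five threefold concentrations bracketing each KD. Start at 50 µL/min with two to three minutes of association and ten to twenty of dissociation, including buffer cycles to subtract drift.
3. On day three, complete triplicates with fresh dilutions, and compare tagged and untagged human ligand to see whether the tag matters for that protein.

If the ligands stick to the reference surface, as basic growth factors often do, raise the salt to 300 mM for all three.

BLI is the best fallback, with biotinylated ligands on streptavidin sensors, but the dimeric Fc introduces avidity, so you would need monomeric ectodomain for true affinities. MST is useful if surface sticking persists, although it usually needs labeling. Skip ITC, which could consume all your receptor in one or two titrations.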